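Dear colleague,

Glass-fiber strips are meant to separate a drop of blood so that plasma proteins can be measured. The plasma zone looks uniform, yet recovery is much higher beside the red cells, for unknown reasons. Cut nearer that edge for one patient, and you will report more protein.

Plankton surveys from merchant ships have a comparable difficulty. Their sampled waters can show cooling while the region warms, possibly because routes drift into colder areas over the decades. In both cases, a change in the portion examined can be mistaken for a change in the whole. That brings me to your proposal.

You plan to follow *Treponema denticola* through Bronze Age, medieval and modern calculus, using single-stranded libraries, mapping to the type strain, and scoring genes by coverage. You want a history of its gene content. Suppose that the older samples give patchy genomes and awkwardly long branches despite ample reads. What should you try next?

Before buying more sequencing, ask which organisms supplied those reads. Your samples may draw on different treponemes, much as the scissors take different bands or the ships cross different water. If the older ones favour a relative, you would overestimate divergence and mistake species differences for later gene gains.

I only suspect this for *Treponema*, but it happens in *Tannerella*. Ancient calculus often contains *Candidatus* Tannerella abscondita, which maps to *T. forsythia*, lacks prtH and forsylisin, and mimics an ancestor that later became virulent.

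Unlike a cutting position or a ship's coordinates, species identity has to be reconstructed. Assemble and bin each sample, retaining genomes at least 50% complete with under 10% contamination. Cluster them with genomes from across *Treponema* at 95% average nucleotide identity, and check the clusters against a marker-gene tree. If a relative is responsible, the awkward samples should group apart from *T. denticola*. Choose references after that, and compare periods within each species.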